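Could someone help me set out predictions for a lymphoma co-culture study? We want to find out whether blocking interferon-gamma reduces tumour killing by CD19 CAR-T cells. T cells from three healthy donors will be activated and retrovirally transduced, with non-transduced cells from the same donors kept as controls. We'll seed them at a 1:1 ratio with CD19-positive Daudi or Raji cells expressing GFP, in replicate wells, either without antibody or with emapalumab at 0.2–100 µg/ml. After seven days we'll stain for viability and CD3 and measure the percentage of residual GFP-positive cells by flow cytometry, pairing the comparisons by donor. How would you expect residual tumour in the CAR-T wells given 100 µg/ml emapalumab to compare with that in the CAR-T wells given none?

The prediction depends on how much of the killing requires interferon-gamma. CD19 CAR-T cells kill mainly through perforin and granzymes, with help from death ligands, and recognition does not need interferon-induced MHC. Interferon-gamma can support killing of solid tumours by increasing adhesion molecules, but Daudi and Raji already display abundant CD19 along with adhesion and costimulatory ligands. Little dependence is therefore expected.

If a finding of no effect proved wrong despite good controls, the likeliest cause would be the single late reading at a generous effector ratio. Seven days at 1:1 allows expansion and serial killing, so somewhat slower cells could reach the same floor, and non-transduced controls would not expose this. A modest delay could well be missed. Concealing a major impairment, however, also requires these targets to depend substantially on interferon-gamma for their killing, which is unlikely. The ratio limits how finely the result can be interpreted without changing the prediction.

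Incomplete neutralisation could also produce a false negative. However, 100 µg/ml is roughly 670 nM antibody, whereas even 100 ng/ml of interferon-gamma is only about 3 nM dimer. Exhaustion of the antibody is implausible at that excess.

Residual tumour should therefore be about the same with 100 µg/ml emapalumab as without it, at a rough estimate a few percent of viable cells or less in both, and far below that in non-transduced wells. No consistent dose response is expected with either line. This would support the conclusion that interferon-gamma blockade does not prevent lymphoma clearance under these conditions. Extending the claim to unchanged killing rate or potency would need an earlier reading or lower ratios, such as 1:5 and 1:10, with absolute tumour counts.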